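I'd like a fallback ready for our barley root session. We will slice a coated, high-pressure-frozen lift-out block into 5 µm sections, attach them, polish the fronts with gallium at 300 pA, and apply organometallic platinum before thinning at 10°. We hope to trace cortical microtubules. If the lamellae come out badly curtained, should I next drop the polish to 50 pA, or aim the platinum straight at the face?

Both options concentrate on the surface being finished, while leaving the one that the ions strike first as it is. If that first surface has no protection, its hills and hollows probably become channels in the cut beneath. A weaker beam still crosses the same terrain, and a coat from any direction still lands on channels.

For you, that terrain is the top of each slice, left bare by sectioning. Low-current polishing can fail on such sections, and perpendicular deposition doesn't eliminate gaps on a rough face. You could spend two sessions on these changes and wrongly decide that barley just mills badly.

I would next protect the tops ahead of the polish. Face the grid toward the injector and lay down a thin platinum cap, starting with 20 seconds. Polish through it with the grid perpendicular to the beam, at 30 kV and 1 nA. Then coat the fronts for about 60 seconds at your milling angle.

Not every lab sees a benefit, so inspect a polished face before that second deposition, and check the finished lamella by cryo-TEM. If the face is still grooved, make sure the cap has survived before you lower the current.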